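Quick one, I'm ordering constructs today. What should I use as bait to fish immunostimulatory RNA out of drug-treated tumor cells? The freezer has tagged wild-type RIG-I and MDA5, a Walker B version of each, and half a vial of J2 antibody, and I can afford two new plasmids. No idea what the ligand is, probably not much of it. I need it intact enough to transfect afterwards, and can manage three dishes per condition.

Use the wild-type sensors you already have. ATP hydrolysis releases RIG-I from ordinary self RNA, while triphosphate ends keep real ligands tethered. The Walker B mutant gets stuck on abundant host RNA, especially 28S rRNA, which probably crowds out scarce ligands, so it can yield more RNA with almost no activity. This is less certain for MDA5 and drug-induced ligands, but I wouldn't risk your three dishes on either mutant.

I'd order LGP2 and GFP with the same tag. LGP2 binds duplex RNA well and can recover MDA5 agonists when MDA5 itself pulls down poorly, while GFP gives you a background control for every bait.

While those ship, knock down each sensor and see which the drug's interferon response needs. Also transfect total RNA from treated and vehicle cells into reporters, with and without phosphatase treatment. Lost activity points to RIG-I, while resistant activity in long RNA suggests MDA5. You can then commit all three dishes to one bait. If the result is unclear, start with wild-type RIG-I.

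Pool three 15 cm dishes in 1 to 2 mL of buffer containing 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40, 2 mM magnesium chloride, 1 mM ATP, and RNase and protease inhibitors. Save 5% as input, bind for two hours at 4 °C, and wash quickly three or four times, keeping ATP and magnesium present. Extract the beads with TRIzol, precipitate with glycogen and resuspend in 10 to 15 µL. Transfect equal fractions in 96-well format, ideally into reporters expressing extra sensor, and judge success by activity from drug-treated versus vehicle-treated cells. Overexpressed sensors can signal without drug, so keep expression to about a day.

Save the J2 as your fallback, at about 5 µg per IP. It is the better choice if your cells transfect badly, but needs roughly 40 base pairs of duplex and can miss short RIG-I ligands.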